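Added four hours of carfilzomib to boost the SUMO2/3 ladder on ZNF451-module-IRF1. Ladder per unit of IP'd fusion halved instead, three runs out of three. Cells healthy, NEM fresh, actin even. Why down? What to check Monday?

My best bet is that the module ran short of SUMO. Proteasome inhibition traps SUMO2/3 in bulk conjugates, and the module needs two SUMOs, one to transfer and one on the back of the E2. That doesn't lower the ladder in every system, so check the alternatives too. IRF1 turns over quickly, so carfilzomib may rescue mostly unmodified fusion, lowering the ratio without any loss of conjugates. Your conjugates could also become larger and insoluble.

On Monday, requantify the existing blots per cell equivalent. A steady ladder with doubled fusion means dilution. If the ladder itself fell, blot inputs for free SUMO2/3 on a 15% gel, and check the pellet and the top of the gel.

Depleted free SUMO calls for dropping the drug, while signal in the pellet calls for hot SDS lysis and sonication. I'd leave carfilzomib out unless it demonstrably helps. If you need it to test degradation, try a one to two hour treatment or cotransfected SUMO2.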